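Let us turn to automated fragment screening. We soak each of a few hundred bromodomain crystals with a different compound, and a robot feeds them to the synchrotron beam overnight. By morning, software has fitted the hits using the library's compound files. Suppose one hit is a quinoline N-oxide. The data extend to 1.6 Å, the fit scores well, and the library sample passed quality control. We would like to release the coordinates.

First, find that oxygen. Quality control describes the bottle, but in the crystal the oxygen can move from nitrogen to carbon, most likely giving the 2-quinolone. X-rays are the suspected cause, though evidence is sparse and the frequency unknown. Either isomer can score well, so delete the fragment and nearby waters, calculate a simulated-annealing omit map, and orient the ring. Which atom carries the oxygen density? If nitrogen looks bare, inspect the neighboring carbons before declaring oxygen loss. Deposit the species you see. If the map cannot decide, keep the supplied compound and say so.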